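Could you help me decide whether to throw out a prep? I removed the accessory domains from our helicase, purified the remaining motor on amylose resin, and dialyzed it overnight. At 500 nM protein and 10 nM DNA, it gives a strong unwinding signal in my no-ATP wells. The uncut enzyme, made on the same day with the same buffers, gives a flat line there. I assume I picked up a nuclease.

Calling this contamination now could cost you a good enzyme. Your motor may retain nucleotide that the uncut protein sheds, and just one per subunit would mean fifty per DNA molecule.

Keep the prep and compare the two proteins' A260/A280 ratios. A motor near 1, against the usual 0.6, is suspicious. Save an aliquot and dialyze the rest until it levels off near 0.6. Then assay both portions at 500 nM, plus and minus ATP. If dialysis makes unwinding require ATP, that supports carryover, although only indirectly. Hunt for nucleases or passive melting if the signal persists.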